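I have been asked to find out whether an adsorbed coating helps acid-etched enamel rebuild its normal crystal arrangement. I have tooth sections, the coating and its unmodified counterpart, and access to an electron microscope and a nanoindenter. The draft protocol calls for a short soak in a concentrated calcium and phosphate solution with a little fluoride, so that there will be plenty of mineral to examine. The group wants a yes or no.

Would I believe a no from this protocol? I would not. At high supersaturation, mineral probably forms unaided and accumulates everywhere, so even an effective coating could resemble bare enamel. Trace fluoride is no safeguard.

My main test will therefore use artificial saliva for about six days, with the concentrated solution running only for comparison. I will log both recipes, refresh the liquids daily and take an early sample halfway through.

First I need a day's enamel-free incubation at 37 °C. Sediment or increasing extinction at 405 nm would send me back to reduce calcium, phosphate or pH and try again. I also want a pilot in which bare and unmodified-coating controls collect hardly anything.

For a yes, I need aligned crystals joined to the enamel in cross-section, supported by hardness recovery, (treated − etched)/(sound − etched). Thin ordered growth on coated sections alone earns a longer soak, while universal disorder puts the medium under suspicion. The evidence behind these timings is narrow, so I will adjust them to what I see.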